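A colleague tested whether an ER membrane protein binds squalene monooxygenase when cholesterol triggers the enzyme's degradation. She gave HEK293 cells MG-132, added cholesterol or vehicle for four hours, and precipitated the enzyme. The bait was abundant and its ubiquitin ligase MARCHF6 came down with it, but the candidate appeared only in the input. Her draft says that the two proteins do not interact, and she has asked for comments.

The draft should say only that binding was undetected in proteasome-inhibited cells. Every dish received MG-132, which can diminish a true interaction while flattering the controls. On HMG CoA reductase, it can increase bait and bound Insig-1 even as bound UBIAD1 falls. MARCHF6 therefore cannot vouch for the candidate, and the matched vehicle dish cannot expose a cholesterol response that the drug has suppressed. The precedent is limited and its mechanism unsettled, so she needs a direct test.

She should first run an inhibitor-free cholesterol time course, blotting for bait and partners, and select an early harvest with workable bait. Extra plates can make up for what is degraded. She should then compare vehicle and cholesterol, each with and without MG-132, adding an IgG control from cholesterol-treated lysate. If material allows just two conditions, both should lack the drug. After subtracting background, she should divide each partner band by its precipitated bait band. A candidate still missing without inhibitor, with the controls working, can reasonably be set aside.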